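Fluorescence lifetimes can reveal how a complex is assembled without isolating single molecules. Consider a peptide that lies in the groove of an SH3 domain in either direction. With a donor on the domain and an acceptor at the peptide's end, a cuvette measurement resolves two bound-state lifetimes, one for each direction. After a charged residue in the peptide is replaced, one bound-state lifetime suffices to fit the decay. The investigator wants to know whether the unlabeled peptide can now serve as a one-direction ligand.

Lifetime amplitudes report the populations of labeled complexes. Reversing the peptide carries its terminal dye to the other end of the groove, where it may fit poorly. That penalty can leave both directions detectable for the original peptide, yet combine with a modest substitution to hide one. Without dye, the hidden direction may even be the commoner. Tight binding offers no reassurance, since the other direction can sustain it, and collecting more photons leaves the bias intact.

The deciding experiment compares the substituted peptide's complex, with and without dyes, by an independent technique. NMR is suitable if the two directions give distinct, assignable signals in slow exchange.

1. Record both samples under matched conditions, ideally with both forms of the original complex.
2. Obtain the targeted direction's fraction f from signal volumes, allowing for relaxation differences.
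3. Compute the odds, f/(1−f), for each sample.
4. Divide the odds with dyes by those without to measure the labeling bias.

Report the dye-free fraction. A correction borrowed from the original peptide is unsafe, because dye and substitution may interact.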